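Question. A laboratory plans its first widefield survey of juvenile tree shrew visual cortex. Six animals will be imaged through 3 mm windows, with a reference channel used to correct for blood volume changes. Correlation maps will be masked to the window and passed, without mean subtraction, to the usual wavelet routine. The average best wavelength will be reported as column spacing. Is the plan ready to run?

Model answer. Vascular contamination would be the usual objection, but the reference channel addresses it.

The weakness is that the plan measures a pattern before establishing that one exists. A routine that ranks candidate sizes will name one even when none is appropriate, and may be responding to the outline of the sample.

Here the outline is the window mask. In ferret cortex, featureless maps yield realistic spacings, probably because their edges favour long wavelengths. That is grounds to suspect the same in tree shrews, where six matching windows could produce a tight, spurious estimate.

The plan needs a null, since a wavelet fit can report column spacing where there are no columns. Fill each animal's mask with one constant correlation and refit with unchanged settings. Test real against uniform values, paired by animal, and give both with a confidence interval for the difference. Call the result a spacing only if it departs from the null and the maps show repeating patches.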